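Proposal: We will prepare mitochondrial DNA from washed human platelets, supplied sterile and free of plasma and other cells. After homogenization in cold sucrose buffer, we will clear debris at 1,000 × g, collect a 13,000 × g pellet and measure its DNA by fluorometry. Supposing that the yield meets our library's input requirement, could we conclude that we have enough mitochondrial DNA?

Review: The DNA's identity here seems to rest on the force that brings it down. Whatever else sediments in that range gets counted with it, which can make the intended material look more plentiful than it is.

This happens in moth thorax. Abundant nuclear DNA escapes the 1,000 × g spin, probably in small or broken nuclei, and a subsequent 6,000 × g pellet offers no enrichment. There, one discards a tuned intermediate pellet before collecting at 13,000 × g.

That problem requires a source of nuclear DNA, however. Human platelets have no nuclei, and this material contains neither white cells nor plasma to supply it. An adequate yield can therefore be read as adequate mitochondrial DNA. Keep the two spins as proposed, and make the library from the final pellet.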